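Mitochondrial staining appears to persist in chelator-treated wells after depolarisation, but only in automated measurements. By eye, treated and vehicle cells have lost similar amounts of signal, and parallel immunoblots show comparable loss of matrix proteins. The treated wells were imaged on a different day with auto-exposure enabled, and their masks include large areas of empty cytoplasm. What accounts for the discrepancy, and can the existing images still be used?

The apparent persistence is almost certainly an imaging and segmentation artefact, since your eyes and the immunoblots agree that the chelator gives little or no protection. Auto-exposure lengthens the exposure for dim samples, lifting residual staining and background. Loose masks then count empty cytoplasm as mitochondria, inflating area and integrated intensity. Compare exposure times in the metadata and overlay the masks on a few images from each group to see how much each contributes.

The images may be usable if you have raw, unsaturated files with recorded settings. Subtract background, divide by exposure time, and segment again using a top-hat filter and one threshold for both groups, checked against fully cleared cells. This assumes that gain and illumination were unchanged. Because treatment is confounded with imaging day, treat the result as supporting evidence unless each day included its own controls. If you only have autoscaled exports, limit yourself to blinded scoring of cells as retaining or lacking mitochondria.

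The cleanest fix, if the cells are fixed and have been kept cold and dark, is to reimage all wells in one session. Set a manual exposure on non-depolarised controls, just below saturation, and measure mitochondrial area as a fraction of cell area. Otherwise, repeat with all conditions on one plate. I would expect the difference to disappear.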